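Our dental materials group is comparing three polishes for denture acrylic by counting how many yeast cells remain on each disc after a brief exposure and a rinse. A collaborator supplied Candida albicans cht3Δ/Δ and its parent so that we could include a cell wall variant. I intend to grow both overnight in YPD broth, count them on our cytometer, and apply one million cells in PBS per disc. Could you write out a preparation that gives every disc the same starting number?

Grow both strains on Winge agar at 30°C in place of the overnight broth. This matters more than any instrument setting, because in YPD broth the mutant's daughters remain joined to their mothers. Your cytometer counts each cluster once. If clusters average four cells, a million events delivers about four million cells to the disc. Longer incubation will not release them, and sonication may leave the connections intact. The defect depends on growth conditions, so you can avoid it as the cells divide.

1. Pour plates containing 0.3% yeast extract, 0.2% glucose and 2% agar, all w/v.
2. Streak the two strains and give them 24 hours at 30°C.
3. Transfer each to a fresh plate by restreaking, and allow another 14 hours at 30°C.
4. Lift the growth directly into PBS, wash it, and resuspend it in PBS. Skip any broth subculture, including liquid Winge, which can induce filaments.
5. Inspect a few hundred particles from each suspension and divide cell bodies by particles. The strains should give similar values, with mostly single cells and budding pairs. Look at some broth-grown mutant too, so that you know what clustering looks like.
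6. On the cytometer, identify singlets by area versus width in forward scatter and then side scatter. Confirm similar singlet fractions before adjusting concentrations and loading the discs. Gating removes nothing from the tube, so if clusters remain, count cell bodies under the microscope.

Support for normal separation on this agar is limited and qualitative, which makes the inspection in step 5 worth doing before you use any discs. Repeat it if you change the agar or temperature.

Finally, record the medium and growth phase with your retention figures. Culture conditions can change the wall, so the results may not apply to cells grown in broth.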